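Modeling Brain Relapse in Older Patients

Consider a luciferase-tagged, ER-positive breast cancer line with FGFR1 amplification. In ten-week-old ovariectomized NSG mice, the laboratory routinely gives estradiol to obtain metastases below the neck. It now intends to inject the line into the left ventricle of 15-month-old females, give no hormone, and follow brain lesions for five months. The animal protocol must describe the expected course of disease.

Write the protocol expecting extracranial metastases in most or all animals. Aged hosts can support growth in both body and brain without estradiol, even after ovariectomy, so a hormone requirement established in young mice can badly underpredict their disease. Measure head and body signals separately at every session. Define humane endpoints for systemic burden, and allow for animals reaching them before the brain study is complete. Verify affected organs at necropsy. Because this expectation rests on few lines, chiefly one with FGFR1 amplification, first pilot your own in 15-month-old mice.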